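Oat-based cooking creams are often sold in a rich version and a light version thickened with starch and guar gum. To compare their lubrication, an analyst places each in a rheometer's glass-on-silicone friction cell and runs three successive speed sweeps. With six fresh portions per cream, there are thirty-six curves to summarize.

Average across portions separately for each sweep number, including the first. At every speed, sum a cream's six sweep 1 values, divide by six, and calculate their standard deviation. Repeat for sweeps 2 and 3, then compare the creams within each sweep.

Successive sweeps describe different states, from nearly intact cream to well-sheared material. Friction may fall more in the thickened light version, bringing it close to the rich one. Rejecting the opening sweep as running-in can therefore hide most of their difference, while pooling all three understates it.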